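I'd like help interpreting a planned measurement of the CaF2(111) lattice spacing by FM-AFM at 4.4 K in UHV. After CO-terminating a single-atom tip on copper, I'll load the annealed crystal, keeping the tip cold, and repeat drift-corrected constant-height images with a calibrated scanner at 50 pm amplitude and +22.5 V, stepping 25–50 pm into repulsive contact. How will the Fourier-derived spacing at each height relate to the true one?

The detail that stands out is the flexible CO at the apex. As you enter repulsive contact, lateral forces deflect it, so features can sharpen into ridges, shift in apparent position or invert in contrast. That is why apparent bond lengths in CO-tip images of molecules can be misleading.

For bending to change your lattice spacing, though, the deflection would have to accumulate from one unit cell to the next. On a flat, periodic terrace, the CO experiences the same forces at equivalent positions in every cell and bends in the same way. The distortion therefore repeats with the lattice. It changes the intensities and phases of the Fourier peaks and strengthens higher harmonics, but leaves their positions fixed. A tilted or asymmetric CO obeys the same argument.

The +22.5 V sounds large, but on a thick insulator most of it drops across the crystal, and such biases are commonly used to minimise long-range electrostatic forces. Any residual force mainly adds a slowly varying background. The 50 pm amplitude averages the interaction vertically, affecting contrast without altering the lateral period.

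You should therefore recover the true spacing at every height, within your calibration, residual drift and peak-fitting uncertainty. The surface lattice constant is the cubic parameter divided by √2, about 386 pm using the room-temperature value and roughly 385 pm at 4.4 K.

Fit the six first-order peaks from a defect-free region containing many unit cells. Their reciprocal distance gives the row spacing, about 334 pm, so multiply by 2/√3 to obtain the distance between neighbouring surface fluorides. If the second-ring peaks become stronger at close approach, keep indexing them against the same lattice. You can then pool the values across heights, using their scatter for precision and the scanner calibration for the systematic uncertainty.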